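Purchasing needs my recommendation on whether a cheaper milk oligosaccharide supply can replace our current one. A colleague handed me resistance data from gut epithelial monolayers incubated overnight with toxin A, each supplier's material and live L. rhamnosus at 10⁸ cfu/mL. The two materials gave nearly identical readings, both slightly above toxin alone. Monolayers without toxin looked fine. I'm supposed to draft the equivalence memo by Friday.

At 10⁸ cfu/mL, the bacteria could be masking both materials' activity, so agreement proves little. Synergy can disappear beyond 10⁷ even while unchallenged cells look fine. I'll test 10⁵ and tenfold steps spanning 10³ to 10⁸ under toxin, with and without our current material. Using the fraction of baseline resistance retained, I'll pick the inoculum where combined rescue most exceeds the summed individual rescues, even if the medium reaches pH 5. Since 10⁵ is only a lightly tested guide, I'll reproduce the peak before comparing suppliers there and writing the memo.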